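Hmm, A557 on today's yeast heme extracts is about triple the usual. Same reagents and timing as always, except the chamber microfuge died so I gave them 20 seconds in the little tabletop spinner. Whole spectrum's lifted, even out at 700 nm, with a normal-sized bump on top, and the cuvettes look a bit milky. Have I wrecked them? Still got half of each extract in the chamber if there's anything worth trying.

Probably not. Milkiness and a lifted baseline at 700 nm mean light scattering from debris that the little spinner didn't pellet, and the normal-sized bump suggests your heme is fine.

Spin the remaining halves at about 13,000 g for five minutes, using O-ring tubes sealed inside the chamber if you need an outside centrifuge. Reopen them inside and take only the clear supernatant. Alternatively, use a pyridine-compatible 0.2 µm PTFE filter in the chamber. A700 should return to near zero.

Do it soon and note the delay, since percent reduced can drift while extracts stand. If they won't clear, estimate peak heights from today's scans above a line drawn between about 540 and 580 nm, treating your reference spectra identically.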